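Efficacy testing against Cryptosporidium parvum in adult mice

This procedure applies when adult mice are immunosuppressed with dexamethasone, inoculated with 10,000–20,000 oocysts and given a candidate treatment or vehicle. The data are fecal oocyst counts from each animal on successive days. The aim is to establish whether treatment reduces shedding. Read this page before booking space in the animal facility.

1. House four mice per cage throughout. Isolation can reduce the proportion shedding from nearly all to just over half and sharply lower counts, leaving little to treat.
2. Separate marked mice only for sampling, about ten minutes in clean beakers. This provides individual data without prolonged isolation.
3. Randomize and analyze by cage, because cagemates are not independent. Add cages for more power.
4. Confirm control shedding in a pilot, because the housing effect's size is uncertain. Choose single cages only if your controls shed reliably in them.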